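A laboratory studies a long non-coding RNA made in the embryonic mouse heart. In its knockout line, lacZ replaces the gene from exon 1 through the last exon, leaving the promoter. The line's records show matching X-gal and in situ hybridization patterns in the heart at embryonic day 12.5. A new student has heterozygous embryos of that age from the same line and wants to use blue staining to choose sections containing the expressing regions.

**1. What should the student check first?**

She should look up whether this exact allele has been compared with the endogenous RNA. It has, in the same organ and at the same age, and the patterns agree. She can read specific blue staining as a guide to expression.

**2. When would a replacement of this kind deserve suspicion?**

It would if it were untested or matched a design known to fail. At Hotair, a near-complete replacement from exon 1 produces the knockout phenotype without reporting expression, despite an intact promoter, whereas an exon 2 allele reports faithfully. Thorough deletion and good reporting can thus conflict. However, direct evidence of that failure comes from one locus, and exon 1 replacements generally do stain. The heart line's own record settles the matter for her.

**3. How should she proceed?**

She should stain the heterozygotes as planned, with wild-type littermates and a proven lacZ line as routine controls, and select sections with specific signal. A validated exon 1 reporter needs neither a redesign nor a companion allele.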